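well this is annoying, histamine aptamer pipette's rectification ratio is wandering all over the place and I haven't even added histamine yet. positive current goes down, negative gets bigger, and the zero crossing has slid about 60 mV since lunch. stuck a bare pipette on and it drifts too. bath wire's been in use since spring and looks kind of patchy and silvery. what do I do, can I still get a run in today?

It's almost certainly the bath wire, and yes, you can probably still run today. Patchy silver means the silver chloride has worn away, so its potential wanders. That slides the whole curve along the voltage axis, shrinking one current and growing the other, which changes the ratio. The bare pipette drifting too points away from your coating.

Rub the wire clean with fine abrasive paper, rinse it, and put the working end in household bleach for 15 to 30 minutes, until it's evenly dark grey. Keep bleach off the connector and rinse thoroughly with deionised water. Do the pipette wire at the same time. A spare Ag/AgCl pellet is an even quicker replacement for the bath wire. Meanwhile, keep the aptamer tip in buffer, and replace the bath, which has probably been evaporating since lunch.

Test with the bare pipette first, using the same buffer inside and out. After about ten minutes of settling, the zero crossing should be within a few millivolts of zero and move no more than a millivolt or two over the next 15 minutes. If it still drifts, put both wires directly in the same buffer and measure between them with a multimeter. An unsteady voltage means a bad wire or wet solder joint, while a steady one sends you to a damp or salty holder, which needs rinsing and drying, or the ground connection.

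Once it's steady, remount the aptamer pipette, wait for successive sweeps to overlap, and do a blank addition before any histamine. Allow about 90 minutes altogether. Take a fresh baseline, since this afternoon's ratios aren't comparable, and recheck the zero crossing between doses so you can tell returning drift from a real response.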